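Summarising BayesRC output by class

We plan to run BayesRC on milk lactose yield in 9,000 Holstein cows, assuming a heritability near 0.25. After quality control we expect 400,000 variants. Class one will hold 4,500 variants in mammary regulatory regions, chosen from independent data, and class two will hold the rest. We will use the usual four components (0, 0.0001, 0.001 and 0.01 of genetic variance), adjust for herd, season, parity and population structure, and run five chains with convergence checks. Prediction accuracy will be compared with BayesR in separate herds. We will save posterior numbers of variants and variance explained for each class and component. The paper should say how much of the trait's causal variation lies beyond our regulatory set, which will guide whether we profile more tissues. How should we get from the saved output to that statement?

BayesRC credits an effect to whichever variants predict it, and in Holsteins those can lie a long way from the cause. With 400,000 variants, many causal sites will be absent altogether. An untyped mutation inside one of your regulatory regions may have its effect spread over class two neighbours. Equally, a coding mutation outside your set may be credited to a nearby class one variant, especially once the model learns that class one is enriched. There is no reason for those errors to cancel.

Your checks deal with other problems. Independent annotation avoids circularity, the adjustments limit confounding, and five chains should expose poor mixing. But all five can agree on the same misplaced effects. Prediction in separate herds will not settle it either, because those cows share the same long haplotypes, so a good proxy predicts nearly as well as the cause.

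The counts are particularly fragile. At a heritability of 0.25, a variant in the smallest nonzero component explains about 0.0025% of phenotypic variance, far too little to resolve with 9,000 cows. Class two holds almost 99% of the variants, so it can collect a substantial total from tiny, poorly determined effects. Summing variance by class is more useful than counting, but if that sum treats variants as independent, it also omits the covariance from linkage disequilibrium.

I am confident that the saved output alone cannot give a causal fraction. How badly the classes blur in your data is less clear, but you can measure that.

I would report the class two share, calculated per iteration with a credible interval, as "the share of modelled variance assigned to markers outside our regulatory set". Before letting it guide spending, simulate traits on your real genotypes with, say, 20%, 50% and 100% of genetic variance arising in class one, and rerun the analysis with and without some causal variants hidden. If the wholly regulatory simulations give a class two share like your real one, your result is no argument for more tissues. If they clearly cannot, you have evidence of causes outside the set, though these could still be coding variants or mammary elements you missed.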